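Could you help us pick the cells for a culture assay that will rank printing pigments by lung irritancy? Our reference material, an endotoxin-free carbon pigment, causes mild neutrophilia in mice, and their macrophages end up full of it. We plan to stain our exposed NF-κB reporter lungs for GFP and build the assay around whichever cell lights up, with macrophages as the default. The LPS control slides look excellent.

Base that choice on qPCR of cells purified from exposed lungs. Your pigment sections may well show no GFP anywhere despite the neutrophilia, because excellent LPS staining guarantees only that strong activation is visible. You would then default to macrophages, which can swallow carbon without inducing inflammatory genes.

1. Give ordinary mice pigment, vehicle or LPS, allowing at least four independent isolations per condition.
2. Harvest at 12 hours, and collect additional macrophages at 3 and 6 hours.
3. Sort lavage macrophages away from neutrophils. Recover type II cells from dispase-digested lung by depleting leukocytes and fibroblasts, and verify their purity.
4. Assay Cxcl1, Cxcl5, Tnf, Il1b, Nfkbia and Nfkbiz against Actb and Hprt. Express each as 2^(−ΔΔCt) relative to the same cells from time-matched vehicle mice.
5. Build the assay around the population that repeatedly induces several genes, even if it never stains.

Type II cells are the likelier candidate for clean carbon. Keep macrophages under consideration for pigments containing silica, fibres or endotoxin, to which they can respond.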